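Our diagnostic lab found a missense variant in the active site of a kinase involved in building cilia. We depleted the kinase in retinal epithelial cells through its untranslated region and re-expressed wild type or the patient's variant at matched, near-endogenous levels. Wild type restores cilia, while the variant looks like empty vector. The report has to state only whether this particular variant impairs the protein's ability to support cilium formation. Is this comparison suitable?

The usual approach is to compare wild type with one active-site mutant, and its flaw is that a failed rescue cannot tell you why the mutant failed. The substitution could abolish catalysis, alter conformation or disrupt partner binding. That matters when someone uses the mutant to claim that a process requires catalysis, and they then need variants inactivated by independent mechanisms.

Your report, however, asks only whether the patient's variant works. Any of those defects would count as impaired function, and other engineered mutants would not change the answer for this one. Your comparison is the right one.

Go ahead with empty vector, wild type and the patient's variant. Confirm depletion and expression, score the fraction of ciliated cells blind to construct, and repeat in independent experiments. Include the known benign and loss-of-function controls that your assay validation normally calls for. Report the difference from wild type with its confidence interval, treating each experiment as a replicate. If the result holds, state that the variant fails to support cilium formation in this assay.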